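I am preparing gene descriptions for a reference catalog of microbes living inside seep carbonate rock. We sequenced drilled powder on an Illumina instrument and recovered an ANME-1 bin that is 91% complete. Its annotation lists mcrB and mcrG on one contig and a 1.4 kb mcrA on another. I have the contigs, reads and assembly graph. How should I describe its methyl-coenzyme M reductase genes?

Check for a second mcrA first. Some ANME-1 have a 1.7 kb operon copy plus a separate, shorter one. If assembly breaks the operon copy, its remnant can go unannotated, so the gene table undercounts.

1. Extract the raw DNA from mcrG to the contig end and search it in all six frames against full-length ANME-1 McrA. Use nucleotide alignment for tiny remnants. This matters most, because protein lists omit uncalled fragments.
2. Check that your 1.4 kb gene has DNA on both sides, and look there for XerC/XerD-type integrases.
3. Align both sequences to a full-length reference. Shared positions beyond assembler overlap, with different neighbors, indicate two loci. Complementary pieces at contig ends suggest one split gene.
4. Verify the junctions with reads and the graph, and compare the contigs' coverage and taxonomy.

Given a fragment and an integrase-flanked copy, write "probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA." If too little DNA follows mcrG, leave copy number unresolved. This arrangement is known only from metagenome-assembled genomes, so confirmation by PCR or long reads is worthwhile.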